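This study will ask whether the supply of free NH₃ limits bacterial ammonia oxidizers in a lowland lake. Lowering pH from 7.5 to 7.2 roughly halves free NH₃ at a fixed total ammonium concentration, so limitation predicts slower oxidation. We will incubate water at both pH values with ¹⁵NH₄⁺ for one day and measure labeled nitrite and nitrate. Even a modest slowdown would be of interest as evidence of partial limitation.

Rates are conventionally calculated from the initial ammonium label fraction, which makes a treatment look slower if its tracer becomes more diluted. Such a bias could imitate the very response our hypothesis predicts. Moreover, in one bacteria-dominated lake, and possibly others, this pH change yields a 10–15% decline by that calculation and none by ¹⁵NO₂⁻ isotope dilution. We will therefore regard a decline of that size as provisional, however narrow its confidence interval.

Ammonium concentration and ¹⁵N fraction will be measured in every tracer bottle at the first and last sampling. Our first correction will be R = P/(t × f_mean), where P is the gain in excess product ¹⁵N, t is duration, and f_mean is the treatment's average of initial and final excess fractions. Free NH₃ will be calculated from measured ammonium, pH and temperature.

If recalculation removes the decline, we will present the corrected rates and claim no support for limitation. If the decline remains, we will repeat the incubation on a new collection and describe it as consistent with NH₃ limitation only once it recurs.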